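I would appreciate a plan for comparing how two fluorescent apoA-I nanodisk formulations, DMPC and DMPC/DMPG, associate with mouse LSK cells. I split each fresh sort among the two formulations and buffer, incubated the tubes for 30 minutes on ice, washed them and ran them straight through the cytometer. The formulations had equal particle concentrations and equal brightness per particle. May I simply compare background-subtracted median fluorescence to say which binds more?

Yes, that analysis suits your experiment. Disk fluorescence becomes harder to interpret after days of culture, when even unloaded phospholipid/apoA-I particles can increase both overall cell numbers and LSK numbers, without any evident β-catenin response. The additional divisions can then dilute the label and alter which cells occupy a gate. Your cells spent half an hour on ice and were read immediately, which left no opportunity for that growth.

Proceed in the ordinary way.

1. Apply the same live, single-cell LSK gate to every tube, and confirm that the fluorescence is on scale.
2. Subtract the buffer tube's median from the median of each formulation within the same sort.
3. Divide the corrected DMPC/DMPG value by the corrected DMPC value. Since brightness and concentration are matched, a ratio above one indicates more binding by the mixed-lipid disks.
4. Treat each independent sort as one replicate, and compare the formulations with a paired test.

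Describe the result as relative binding in the cold at the concentration you used.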